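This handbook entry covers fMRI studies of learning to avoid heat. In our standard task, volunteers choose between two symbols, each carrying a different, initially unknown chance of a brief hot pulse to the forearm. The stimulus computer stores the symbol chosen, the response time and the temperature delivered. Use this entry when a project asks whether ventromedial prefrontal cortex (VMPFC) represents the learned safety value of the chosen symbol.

The customary analysis regresses VMPFC activity on modelled chosen value, which overlooks that people grow more confident as that value improves. Because VMPFC also tracks confidence, the apparent safety signal may be inflated.

1. **Ask on every trial.** Before any heat arrives, collect a 50–100% rating of having chosen the safer symbol. This step is indispensable, because performance does not reveal confidence.
2. **Validate the learning model.** It must reproduce the learning curves, or value starts at a disadvantage.
3. **Model responses, ratings and outcomes separately.** This limits contamination of the cue estimate by movement and heat.
4. **Z-score value and confidence within participant and run.** Their coefficients then share a scale.
5. **Put both on one cue regressor in the same GLM.** Turn serial orthogonalisation off so that entry order cannot decide the result.
6. **Test both in an independent VMPFC mask.** Compare each with zero and use a paired t-test for their difference. Report safety coding beyond confidence only if value holds up.
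7. **Read nulls cautiously.** Check the predictors' correlation, since overlap costs precision and both signals may be present.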